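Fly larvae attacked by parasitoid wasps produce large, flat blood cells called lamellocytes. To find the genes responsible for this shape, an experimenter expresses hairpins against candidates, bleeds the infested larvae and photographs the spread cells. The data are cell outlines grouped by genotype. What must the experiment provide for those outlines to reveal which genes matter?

An outline changes only after the protein runs down. Lamellocytes form in about two days, so hairpin expression should begin early and remain strong. That points to Tep4-Gal4. Known as a progenitor driver, it also outshines the late-starting atilla-Gal4 in lamellocytes and depletes protein there while sparing plasmatocytes. The timing benefit is inferred, so verify depletion by staining.

A positive control must also remove something this cell's outline depends on. Use frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate. WAVE or Arp2/3 knockdown leaves them looking normal even when it works.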